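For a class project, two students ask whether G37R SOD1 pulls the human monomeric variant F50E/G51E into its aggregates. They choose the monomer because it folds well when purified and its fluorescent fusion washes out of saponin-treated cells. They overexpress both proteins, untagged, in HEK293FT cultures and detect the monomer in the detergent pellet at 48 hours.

**1. Does this demonstrate recruitment?**

No. Under these conditions, the monomer alone becomes roughly as insoluble as the ALS mutant A4V.

**2. Why is the washout falsely reassuring?**

Saponin release of a fusion does not measure the detergent solubility of untagged protein. Neither does good folding after purification.

**3. Which control decides whether the readout is usable?**

Fractionate cells expressing only the untagged monomer under identical conditions. Compare its pellet-to-supernatant ratio with those of wild type and A4V. Unless it is near wild type, mere presence in the pellet cannot indicate recruitment.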